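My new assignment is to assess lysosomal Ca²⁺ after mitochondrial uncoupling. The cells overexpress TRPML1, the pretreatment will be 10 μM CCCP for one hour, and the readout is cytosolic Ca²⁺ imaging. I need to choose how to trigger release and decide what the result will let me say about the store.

Most people would reach for ML-SA1 and call a taller peak a fuller store. I cannot do that here. This pretreatment makes the agonist peak bigger even as it makes the GPN response smaller, and GPN is the rough store proxy that bypasses TRPML1. The agonist signal also depends on how readily channels open, and oxidation has likely made them more responsive.

So I need both measurements, each against vehicle. I will load sister coverslips with Fura-2, image in Ca²⁺-free solution with 1 mM EGTA, and give each coverslip only GPN or only ML-SA1. That way neither probe meets a store the other has already used. The pair remains untested against a direct reading of content, so I will keep any statement about the store approximate.

Nor will opposite changes tell me that TRPML1 is leaking. That would take evidence of falling Ca²⁺ inside the lysosomes, together with evidence that the fall requires channel activity. My write-up will give both responses and describe the ML-SA1 result as agonist-evoked release.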